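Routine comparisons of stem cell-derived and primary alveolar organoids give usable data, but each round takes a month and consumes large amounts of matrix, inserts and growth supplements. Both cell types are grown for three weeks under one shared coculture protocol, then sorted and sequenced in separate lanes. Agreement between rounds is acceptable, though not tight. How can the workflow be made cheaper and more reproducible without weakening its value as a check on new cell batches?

If your stem cell-derived cells are established iPSC-derived type 2 cells, grow them feeder-free for about seven days. Fibroblasts such as MRC5 can lower SFTPC and induce a KRT17-positive transitional state within a week, making good batches look poor. Other lines and feeders may differ, so pilot a week with and without.

Also stop regrowing the primary arm every round. Characterize two or three donors once, then run each new batch beside a banked, qualified stem cell-derived control.

- Fix matrix, supplement and fibroblast lots, passage numbers and seeding density, since these commonly drive drift.
- Move batches from 24-well inserts to 5 to 10 µL droplets in triplicate.
- Screen by organoid-forming efficiency and qPCR for SFTPC, NKX2-1, KRT17 and KRT5, sequencing only batches that pass.
- Pool barcoded libraries in one lane, which cuts costs and stops lane being confounded with cell source.

Run old and new workflows together for two or three rounds, including a known poor batch, to set pass limits. Repeat the full primary comparison whenever a key lot changes, starting primary cocultures two weeks earlier to match confluence at harvest.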